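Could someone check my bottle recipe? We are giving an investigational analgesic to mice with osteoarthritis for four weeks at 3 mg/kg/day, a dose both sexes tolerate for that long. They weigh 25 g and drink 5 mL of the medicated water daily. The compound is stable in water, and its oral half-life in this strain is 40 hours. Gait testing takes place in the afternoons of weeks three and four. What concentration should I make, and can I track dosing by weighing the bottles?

Best answer: Make it 0.015 mg/mL, and yes, weigh the bottles. Concentration is dose times body weight divided by daily intake, so 3 × 0.025 ÷ 5 gives 0.015 mg/mL, or 15 mg per litre.

A correct daily total can mislead when a drug clears quickly compared with the daylight hours, during which mice drink little. That happens with meloxicam, whose half-life of roughly 2.3 hours lets most of the night's dose disappear by afternoon.

Your half-life is 40 hours. Even if the mice drank nothing for twelve hours, the fraction remaining would be 0.5^(12 ÷ 40), or about 81%. Levels will change only modestly between morning and evening, so daily consumption is a reasonable guide to exposure. They will also approach steady state after four or five half-lives, roughly a week, which is well before your gait testing begins.

Go ahead with the afternoon sessions as planned. As usual, subtract drip losses using a bottle on an empty cage, and update the concentration if body weight or drinking changes.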